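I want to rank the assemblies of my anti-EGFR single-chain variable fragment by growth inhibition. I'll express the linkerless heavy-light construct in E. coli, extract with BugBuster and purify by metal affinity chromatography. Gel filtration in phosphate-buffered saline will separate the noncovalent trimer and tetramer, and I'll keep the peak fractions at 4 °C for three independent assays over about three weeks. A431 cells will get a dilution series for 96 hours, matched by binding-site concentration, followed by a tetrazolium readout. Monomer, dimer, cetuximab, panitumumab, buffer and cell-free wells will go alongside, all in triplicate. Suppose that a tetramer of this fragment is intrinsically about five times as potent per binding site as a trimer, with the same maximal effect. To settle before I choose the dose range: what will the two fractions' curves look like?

I expect two roughly parallel sigmoid curves falling to the same plateau, with the tetramer's midpoint at about one fifth of the trimer's binding-site concentration. That is a leftward shift of about 0.7 log units. The fractions will look alike at very low and saturating doses and differ most in between.

The assemblies are noncovalent, so could three weeks in the refrigerator turn both fractions into the same mixture? That would draw the curves together, but it requires substantial subunit exchange in cold buffer. Without a linker, each heavy domain cannot pair with the light domain on its own chain and instead pairs with one on a neighbour. Every chain is thus held by two extensive interfaces, both of which must open for it to leave, and forming a different assembly then needs further encounters between chains. Such rearrangement is generally slow at 4 °C in phosphate-buffered saline, and the stored fractions face no heat, denaturant or freezing to encourage it. I expect them to keep their identities well enough to preserve the ranking. The three assays also span the storage period, so appreciable exchange would show up as a steadily narrowing gap.

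Matching by binding sites already accounts for the tetramer carrying four sites to the trimer's three, so the fivefold difference needs no further correction. Per assembled molecule, it would be about 6.7-fold. Equal maximal effects mean that I should rank by fitted midpoint, since the top dose alone could show a tie.

The ratio doesn't tell me the absolute potency, so the first run will use the same broad series for both, about ten threefold steps down from roughly 1 µM binding sites. That spans over four logs and puts the midpoints about one and a half dilution steps apart, with the tetramer the more potent.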